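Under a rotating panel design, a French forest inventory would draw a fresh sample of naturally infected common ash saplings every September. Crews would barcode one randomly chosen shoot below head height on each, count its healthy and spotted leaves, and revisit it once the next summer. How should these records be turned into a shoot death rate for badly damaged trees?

Random selection catches a fraction f of shoots with over 20 leaves, usually collar sprouts. If these die at rate v and ordinary shoots at rate m, pooling gives

p = (1 − f)m + fv = m − f(m − v).

On such saplings, vigorous shoots have less necrosis and v is well below m, on the evidence of a small, unpaired sample. Pooling therefore understates m, most where f is largest, on badly damaged trees. Identify those trees by their crowns, estimate m from shoots with at most 20 leaves, and report the excluded shoots' share, necrosis and mortality separately.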